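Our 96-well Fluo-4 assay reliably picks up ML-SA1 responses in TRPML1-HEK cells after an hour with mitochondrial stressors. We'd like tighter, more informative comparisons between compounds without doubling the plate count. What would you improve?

I'd replace the single ML-SA1 challenge with a low dose followed by a saturating dose in the same well. A near-maximal dose alone can hide sensitisation, whereas two additions help separate a change in agonist sensitivity from a change in total response without extra wells.

Run one pilot curve, roughly 0.1 to 30 µM, to find your EC20 to EC30 and plateau. Then record 30 seconds of baseline, two minutes at the low dose and two minutes at the high dose. The first addition spends some calcium, so check the ranking once against separate wells.

- Finish with 2 to 5 µM ionomycin plus excess calcium to normalise for cell number and loading. Keep the raw baseline too, since stressors that raise resting calcium artificially shrink ΔF/F0.
- Switch to calcium-free buffer with 1 mM EGTA just before reading, because overexpressed TRPML1 also reaches the cell surface.
- Put six to eight vehicle wells, a reference stressor and a 10 µM ML-SI3 control on every plate (oxidant-activated channels may need up to 50 µM). Triplicates leave room for about 14 conditions in the inner 60 wells.
- Match DMSO, vary positions between runs and stagger dosing so every well gets the same hour.
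- Compare initial slope and area as well as peak, relative to same-plate vehicle. Use at least three independent days as your replicates, with day as a blocking factor.

Choose stressor doses that give comparable mitochondrial effects, using a one-off TMRM or respiration titration, and check viability and compound fluorescence at the same time.

Reserve follow-ups for hits. Parental cells test TRPML1 dependence, N-acetylcysteine probes ROS involvement, and 200 µM GPN in separate wells gives a rough check of store content. Read GPN and ML-SA1 together, each relative to vehicle, because ROS can sensitise TRPML1 and enlarge its peak while partly draining the store. GPN down with ML-SA1 up suggests sensitisation with leak, both down suggests depletion without excluding sensitisation, and ML-SA1 alone down suggests inhibited or fewer channels. An ER-releasing agonist such as carbachol is especially useful, since impaired mitochondrial buffering can enlarge any calcium signal.

If your reader allows only one addition, screen at about EC50. If loading still dominates the scatter, try ratiometric Fura-2.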